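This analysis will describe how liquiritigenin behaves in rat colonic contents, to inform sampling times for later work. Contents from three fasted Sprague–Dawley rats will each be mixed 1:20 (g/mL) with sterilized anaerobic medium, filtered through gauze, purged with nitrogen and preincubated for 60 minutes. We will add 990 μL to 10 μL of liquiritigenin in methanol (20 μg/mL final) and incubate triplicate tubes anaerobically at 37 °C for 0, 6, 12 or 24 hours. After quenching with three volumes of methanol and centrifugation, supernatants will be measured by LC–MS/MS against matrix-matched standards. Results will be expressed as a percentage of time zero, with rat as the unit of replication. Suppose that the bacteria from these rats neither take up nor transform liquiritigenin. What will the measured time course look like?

First we work out what is in the tube. Liquiritigenin has a molar mass of about 256, so 20 μg/mL is roughly 80 μM, in 1% methanol with the equivalent of about 50 mg of colonic contents per mL before filtering. With bacterial uptake and metabolism excluded, any decline must come from physical loss or spontaneous chemistry.

Could the compound precipitate or stick to the solids? This is a modest concentration for a moderately polar flavanone, especially at 37 °C, although some will probably bind to fibre and protein. However, we quench the incubation with three volumes of methanol before spinning. That gives 75% methanol and only 5 μg/mL of analyte, which should readily dissolve and release reversibly bound material. A constant recovery loss cancels when we divide by time zero. Only binding that became steadily resistant to methanol would create a slope, and there is little reason to expect much of that.

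Could it react by itself? Oxidation should be slow because we have removed the oxygen and the molecule has no catechol group. The more credible route is reversible ring opening to its chalcone isomer, isoliquiritigenin, which can occur over hours at this temperature. Near neutral pH, though, the equilibrium strongly favours the flavanone, so we would expect roughly a tenth or less to convert before it levels off. A large loss would need distinctly alkaline conditions, whereas fermentation tends to acidify the medium. The isomers share a mass and fragments, so the chromatography should separate them.

We should therefore see an essentially flat time course in all three rats, staying near 100% of time zero at 6, 12 and 24 hours. A slight settling towards roughly 90% is possible, but there will be no sustained depletion or meaningful half-life.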